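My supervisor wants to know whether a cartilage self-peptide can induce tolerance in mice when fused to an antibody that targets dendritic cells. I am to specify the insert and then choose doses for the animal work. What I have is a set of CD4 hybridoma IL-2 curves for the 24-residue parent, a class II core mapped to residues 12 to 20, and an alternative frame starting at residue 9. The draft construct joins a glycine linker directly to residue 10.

I should extend the insert back to residue 8, keeping four native residues before the core, including the alternative frame's anchor. Those outer residues can add severalfold to potency, and a glycine linker only partly substitutes. Even inside a carrier, losing them might halve potency, so I could mistake a weak insert for failure of tolerance. Removing the other frame may gain nothing. Since the evidence is narrow, I'll repeatedly titrate fusions starting at 8 and 10 on the hybridoma, comparing EC50 and maximum before I set any animal doses.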